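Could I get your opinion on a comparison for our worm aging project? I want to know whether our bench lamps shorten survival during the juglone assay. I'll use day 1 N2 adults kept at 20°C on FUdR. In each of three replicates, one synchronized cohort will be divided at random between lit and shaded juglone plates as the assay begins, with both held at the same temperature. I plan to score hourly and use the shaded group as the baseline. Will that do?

Yes, it will. Day 1 becomes a misleading baseline when you measure decline with age, because juglone resistance in these worms rises until about day 3 before falling. Results differ between labs, so that kind of question calls for a pilot across ages.

Your lit and shaded worms come from one cohort and are the same age. They start with the same cuticle, feeding rate and defenses, so the early rise cannot separate them. Run your three replicates on day 1, score hourly, and compare lit with shaded plates by repeated measures ANOVA.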